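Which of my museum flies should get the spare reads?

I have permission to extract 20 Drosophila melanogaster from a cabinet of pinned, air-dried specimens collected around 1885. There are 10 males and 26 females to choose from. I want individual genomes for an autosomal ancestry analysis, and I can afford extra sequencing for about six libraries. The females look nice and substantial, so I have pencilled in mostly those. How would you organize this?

Best answer: A quick ranking by body size would probably put your riskiest flies at the top. In tiny air-dried insects, how well the DNA survived seems to count for more than how much there was. A female weighs nearly twice as much as a male and may decay for longer before drying out. Decades in the same cabinet would not reverse that. Meanwhile, a male of just 1 mg can supply a good genome well over a century later.

1. Take all ten males and fill the remaining places with females.

2. Keep the spare reads mainly for those females. Multiply each sex's count by its expected weak fraction and add. With one third to one half for females and a cautious tenth for males, you get about four to six weak libraries. Twenty females would mean about seven to ten, which exceeds your budget.

3. Soak each whole fly in lysis buffer with proteinase K at 56°C for two hours, without shaking. Order paired 50 bp reads, since inserts will be around 50 bp.

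4. Run everything shallowly, then reallocate using insert length, mapped fraction and duplication. Short inserts warn especially of poor breadth.

5. After the main run, flag anything below 10× depth or 80% breadth. Top it up if unique molecules remain. If it stays weak, call the most frequent base at each site and count one allele, which usually keeps it usable.

6. Inspect variants found in only one genome. An A/T share of 60% or more, against roughly 55% in modern flies, suggests deamination. In that case, omit singletons from analyses sensitive to rare alleles.

The drying explanation is untested and other labs have had mixed results, so check your own cabinet. Confirm sex from X-to-autosome depth (about 1 for females, 0.5 for males), then compare autosomal quality between sexes collected together.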